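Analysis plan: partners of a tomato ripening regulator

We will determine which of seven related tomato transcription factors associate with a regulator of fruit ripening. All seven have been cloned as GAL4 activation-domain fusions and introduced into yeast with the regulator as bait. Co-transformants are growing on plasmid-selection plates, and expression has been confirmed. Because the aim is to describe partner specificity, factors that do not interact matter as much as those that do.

The outcome will be the proportion of reporter-positive colonies among 100 patched individually per pair. A handful could miss true partners that activate only 5–20% of colonies, and pooled spots would obscure that proportion. We will call a partner when it exceeds both equally sampled empty-vector controls by Fisher's exact test in two independent transformations, without requiring uniform growth. Zero counts will be reported as undetected, with an upper bound near 3%. Whether tomato proteins respond so infrequently is uncertain, so sparse positives will be checked biochemically.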